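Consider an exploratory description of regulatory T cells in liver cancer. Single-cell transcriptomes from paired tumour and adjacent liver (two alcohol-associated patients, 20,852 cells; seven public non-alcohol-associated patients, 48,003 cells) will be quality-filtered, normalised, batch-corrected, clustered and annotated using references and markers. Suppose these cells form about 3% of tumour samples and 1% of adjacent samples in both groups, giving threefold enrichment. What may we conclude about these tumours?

An average of two patients is more easily pulled by an unusual case than an average of seven, which could create a difference between groups. Here, though, both show the same enrichment, so there is no difference to explain away. The imbalance mainly leaves the alcohol-associated estimate less precise.

Handling also shapes the proportions. Digestion, straining and mitochondrial-read filtering lose fragile hepatocytes, inflating immune fractions. To produce your whole result, relative recovery would have to differ threefold between paired tissues in both datasets. Some distortion is likely, but that much is less plausible than real enrichment, and you can check by expressing regulatory cells as a share of T cells. Enzymatic clipping of surface markers matters little for RNA annotation, while batch correction may blur neighbouring clusters, so confirm FOXP3 and IL2RA in uncorrected expression.

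You can conclude that regulatory T cells are about threefold enriched among recovered cells in these tumours relative to adjacent liver, in both groups. Show the nine pairs individually. This fits a shared immunoregulatory feature and gives no sign of alcohol-specific enrichment, although it does not establish equivalence between causes or demonstrate suppressive function.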